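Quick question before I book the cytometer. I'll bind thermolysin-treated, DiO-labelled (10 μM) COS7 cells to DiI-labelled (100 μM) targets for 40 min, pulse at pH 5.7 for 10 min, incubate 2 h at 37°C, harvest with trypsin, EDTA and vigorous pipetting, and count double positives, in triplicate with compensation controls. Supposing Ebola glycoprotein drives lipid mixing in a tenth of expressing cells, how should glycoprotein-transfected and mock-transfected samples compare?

I first want to know what else could make an event both green and red. The obvious candidate is a bound pair that never fused, especially since the glycoprotein could increase adhesion, giving a background that mock cells would not reproduce. To mimic the real signal, though, roughly one expressing cell in ten would need to keep its partner through harvesting. Trypsin, EDTA and vigorous pipetting are well suited to breaking those contacts, so I expect only a small residue. Pulse-width gating can check this, provided I avoid gating so tightly that I discard large fused cells.

Then I wonder about dye passing between cells without fusion. DiI at 100 µM is a heavy load, and leftover aggregates or shed membrane could label some COS7 cells. But these long-chain dyes are very insoluble in water and exchange slowly between intact membranes. With well-washed cells and about three hours of contact, I would expect a low, mostly dim background that also appears in the mock sample. It would need to reach several percent, and vary by a similar amount, to obscure the effect.

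Could harvesting erase the true signal? A hemifused pair might be pulled apart, but dye already transferred would stay in each membrane, so those cells should still score.

I therefore expect the glycoprotein samples to show clearly more double positives than mock, above a small nonzero baseline. As a fraction of DiO-positive cells, the excess should be roughly a tenth multiplied by the transfection efficiency, so about five percentage points if half the cells express, and somewhat less if the tenth applies only to cells that found a target. I would book the cytometer and report that excess as lipid mixing, which includes both hemifusion and full fusion.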